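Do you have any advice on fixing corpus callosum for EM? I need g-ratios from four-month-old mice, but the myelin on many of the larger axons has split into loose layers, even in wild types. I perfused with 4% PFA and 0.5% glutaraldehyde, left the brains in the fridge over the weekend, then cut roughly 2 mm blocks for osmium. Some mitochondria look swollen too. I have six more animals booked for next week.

The likeliest problem is weak, slow fixation, which would explain both the split myelin and the swollen mitochondria. Glutaraldehyde at 0.5% is more suited to immuno-EM, and osmium only penetrates a few hundred micrometers into white matter, so your blocks were also too thick. The weekend in the fridge matters less, provided the brains were in fixative.

For next week, I'd do the following:

- Make fresh 2.5% glutaraldehyde and 2% PFA, both EM grade, in 0.1 M cacodylate or phosphate buffer at pH 7.4.
- Keep the saline flush to about 10 to 20 seconds, since anoxia swells mitochondria. Follow with roughly 50 ml of room-temperature fixative at 5 ml/min. The body should stiffen within a couple of minutes, and the brain should be firm, yellowish and bloodless.
- Postfix overnight at 4°C in the same fixative, then cut 200 to 300 µm sagittal vibratome slices near the midline, giving you axons in cross section. Trim to about 1 mm squares from the same callosal region in every mouse.
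- Use 1 to 2% osmium with 1.5% potassium ferrocyanide for one to two hours. Dehydrate through graded steps without letting the tissue dry, and infiltrate with resin at least overnight.

Before then, compare the edge and center of an existing block. Better myelin at the edge points to osmium penetration, while damage throughout points to the initial fixation.

If you can, take one spare wild type through to the microscope first. If the dates won't allow that, perfuse all six, hold them in fixative at 4°C and process one ahead. Should splitting persist with healthy mitochondria, review dehydration and embedding with your facility, with high-pressure freezing as the fallback.

A little splitting in the largest fibers is normal. I wouldn't use the first batch for g-ratios, though, because loose layers inflate myelin thickness and excluding those fibers biases you toward small axons.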